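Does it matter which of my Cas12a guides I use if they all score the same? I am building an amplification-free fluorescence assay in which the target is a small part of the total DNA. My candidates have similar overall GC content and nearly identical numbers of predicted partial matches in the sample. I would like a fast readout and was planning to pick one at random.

Yes, it matters. Unrelated DNA can slow guides by severalfold different amounts even when their decoy sites, meaning a PAM plus a seed match, are equally common. Counts miss the time lost at each site. Look at the first eight spacer bases beside the PAM in the guide RNA. Prefer about five or more purines, then low GC, and avoid pyrimidine-rich seeds, especially uracil-rich ones. This trend rests on limited AsCas12a data, so test your favorites in your sample's background DNA and keep the one that reaches half its plateau soonest.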